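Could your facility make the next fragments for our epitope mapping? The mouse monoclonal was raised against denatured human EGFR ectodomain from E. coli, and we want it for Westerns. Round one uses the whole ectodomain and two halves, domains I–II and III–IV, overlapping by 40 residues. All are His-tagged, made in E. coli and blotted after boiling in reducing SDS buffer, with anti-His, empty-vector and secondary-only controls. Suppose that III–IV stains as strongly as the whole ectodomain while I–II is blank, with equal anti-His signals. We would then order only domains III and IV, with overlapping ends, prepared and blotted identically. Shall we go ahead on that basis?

Mapping by successively smaller fragments works when an antibody recognises a short stretch of sequence that survives removal from its surroundings. It becomes unreliable when binding requires a fold, a disulfide or a sugar. Native EGFR ectodomain has many disulfides and glycans, so bacterial fragments could easily mislead for an antibody raised against the receptor on cells.

This antibody, however, was raised against denatured bacterial protein, and the fragments are made in the same host and blotted after boiling and reduction. Strong staining under those conditions indicates an epitope that needs neither glycosylation nor the native fold. The intended application is also a Western, so the mapping conditions suit the purpose. Whether glycans mask the site on mammalian EGFR is a separate matter that would not change which fragments locate it.

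The blank I–II lane could in principle reflect poor expression or transfer, but equal anti-His signals exclude that. Recognition of the tag is excluded because I–II carries it too, while the empty-vector and secondary-only controls cover bacterial proteins and the detection reagent. Since III–IV stains as strongly as the whole ectodomain, there is no sign that the first half contributes anything needed for binding.

An epitope lying wholly within the 40 shared residues should have stained both halves. One that begins there and extends into domain III remains possible, but dividing the positive fragment retains that sequence in the domain III piece. The new boundary between III and IV could likewise cut through the site, which is what the overlapping ends allow for. A linear epitope usually spans about 5 to 15 residues, so an overlap like that in round one would preserve it intact, and staining of both pieces would point to the shared stretch. Making domains I and II separately would only subdivide a region already shown to be negative.

On the supposed result, the facility should go ahead with domains III and IV alone, with overlapping ends and the same preparation and blotting.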